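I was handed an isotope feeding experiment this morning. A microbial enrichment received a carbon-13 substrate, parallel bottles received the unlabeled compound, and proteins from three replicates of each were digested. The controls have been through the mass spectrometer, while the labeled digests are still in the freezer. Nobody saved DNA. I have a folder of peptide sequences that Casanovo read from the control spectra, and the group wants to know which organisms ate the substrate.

I should pool the predictions and keep only those scoring above 0.99 before I search anything. My instinct is to keep them all for coverage, but wrong sequences could outnumber right ones roughly tenfold. Some will have the mass of a real peptide and differ by a few residues. Having been fitted to these very spectra, they can beat both the true sequence and the decoys. I would then credit the label to the wrong organism or to none, and throwing out the match would not give me the right one back.

The frozen digests need attention too. Sequencing copes with about 5% carbon-13 but fails by about 25%, so I will mix them equally with unlabeled peptides before injection.

I will search the retained sequences intact, with cleavage off, at a 1% false discovery rate, and pass the identifications to MetaProSIP.

The cutoff rests on limited experience with simple communities, Casanovo 3.5 and MS-GF+, so I will also try 0.95, 0.98 and 0.995. Each needs a fresh search, since trimming an old hit list cannot reveal peptides freed from competition. I will look at which spectra change hands and choose the cutoff yielding the most labeled peptides that appear in two or more samples and match proteins of plausible organisms.

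For an error check, I will add tryptic peptides from an absent organism to the database and calculate E(1 + 1/r)/(T + E). E and T are the foreign and target peptides identified, and r is the foreign-to-target ratio in the database. I am aiming for about 1%. Nearly correct variants escape this check, so I must also watch the share matching no reference.

Last comes taxonomy by lowest common ancestor, with leucine and isoleucine merged and three replicated peptides required per taxon. Unassigned or surprising labeled peptides get a similarity search. I must warn the group that rare consumers could stay invisible.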